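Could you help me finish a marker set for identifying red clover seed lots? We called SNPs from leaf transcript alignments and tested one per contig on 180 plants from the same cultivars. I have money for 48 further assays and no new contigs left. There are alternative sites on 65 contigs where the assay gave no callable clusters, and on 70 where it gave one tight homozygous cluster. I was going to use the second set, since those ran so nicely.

Returning to contigs that ran cleanly is the usual instinct, but their missing variation suggests misleading reads, which may underlie their other predicted SNPs too. Outright failure is probably confined to the oligo sites.

Draw all 48 assays from the 65 failed contigs, placing them clear of the previous oligos. Expect roughly your original yield per assay, compared with about two-thirds of that from the single-cluster contigs. Evidence for this ratio is limited, and dense polymorphism in clover could make failures recur, so check success and polymorphism in a small batch first.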